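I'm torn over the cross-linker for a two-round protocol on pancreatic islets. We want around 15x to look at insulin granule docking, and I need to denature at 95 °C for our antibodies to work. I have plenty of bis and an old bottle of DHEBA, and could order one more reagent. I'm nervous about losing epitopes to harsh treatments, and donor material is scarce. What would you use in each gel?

I'd use bis in all three gels, following the expansion revealing (ExR) protocol. It survives 95 °C and reaches roughly 15 to 20x without cleaving the first gel, sparing your epitopes any hydroxide or periodate treatment. DHEBA is liable to break down during your denaturation, even from a fresh bottle.

Use about 0.075% bis in the first gel, with 8.6% sodium acrylate and 2.5% acrylamide. For the neutral gel, use 0.04% bis with 13.75% acrylamide. For the final gel, repeat the first recipe with 0.04% bis. Keep to ExR's anchoring and initiator conditions, since simply swapping bis into a cleavable recipe can limit expansion.

Denature the first gel for an hour at 95 °C in 200 mM SDS, 200 mM NaCl and 50 mM Tris at pH 9. Stain after the final casting so the dyes escape polymerization.

Bis leaves unreacted vinyl groups that can tie each gel to the next and restrain swelling. To consume them, soak the expanded first gel, and later the neutral gel, in 0.2% APS and 0.2% TEMED in water for 2.5 hours at 37 °C, then wash twice for 30 minutes. ExR works without this, so compare expansion and staining with and without it in your pilot.

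If you still fall short, halve the final gel's bis, accepting a floppier gel. The cleavable alternative is DHEBA in the first two gels and bis in the last, as in iU-ExM, but only if your antibodies work after 85 °C at pH 6.8.

Pilot on mouse islets or INS-1 cells, and check expansion on the cells themselves. I'd spend your order on a good plasma membrane antibody, since docking measurements depend on locating that boundary.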